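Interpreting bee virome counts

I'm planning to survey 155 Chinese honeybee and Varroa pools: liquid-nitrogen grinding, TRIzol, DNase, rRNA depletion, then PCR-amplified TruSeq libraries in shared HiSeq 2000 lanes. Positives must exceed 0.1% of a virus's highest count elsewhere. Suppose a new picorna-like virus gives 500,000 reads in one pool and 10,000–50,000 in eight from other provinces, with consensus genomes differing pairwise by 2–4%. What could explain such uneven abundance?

The likeliest explanation is a virus that really is present across these provinces, at different loads in different pools. A 10- to 50-fold range is ordinary for picorna-like viruses of bees. Loads in individuals span orders of magnitude, so a few heavily infected bees or mites can dominate a pool. Infection stage, season and mite burden can all contribute, as can sequencing depth and rRNA depletion, so compare reads per million non-rRNA reads, separately for bees and mites.

With shared lanes, it is natural to wonder whether the richest pool leaked into the others, but the sequences rule that out. Carryover or misassigned reads would reproduce the source genome, whereas 2–4% divergence is roughly 200–400 differences in a genome of about 10 kb, far beyond consensus error at this coverage. The eight also differ from one another, and their counts are 20–100 times your 500-read cutoff. Count all nine pools as positive, each with its own variant.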